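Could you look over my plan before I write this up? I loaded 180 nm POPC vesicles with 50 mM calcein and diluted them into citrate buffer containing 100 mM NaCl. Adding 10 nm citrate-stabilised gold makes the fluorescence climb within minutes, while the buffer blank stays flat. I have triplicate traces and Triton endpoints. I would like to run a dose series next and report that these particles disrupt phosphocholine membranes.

Before the dose series, repeat the experiment with sucrose replacing NaCl. Citrate gold can make these vesicles leak in saline yet bind and bend them with negligible leakage in low salt. Your flat blank shows only that salt alone does nothing. It cannot reveal an effect that needs salt and gold together.

Pass one vesicle batch through a size exclusion column into buffered sucrose. Prepare sucrose and NaCl media with identical buffer and pH, matching both to the measured osmolarity of your loading solution. Record traces with and without gold in each, keeping the particle-to-lipid ratio fixed, then add Triton. Calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), using each medium's own blank.

If release occurs only in NaCl, report salt-dependent leakage. If it occurs in both, added salt is not required. To exclude protection by sucrose, also test buffer with neither osmolyte, including a blank for osmotic leakage.

Check binding and aggregation in each medium by electron microscopy, light scattering and plasmon absorption. Leave the mechanism open, since it remains unproven.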